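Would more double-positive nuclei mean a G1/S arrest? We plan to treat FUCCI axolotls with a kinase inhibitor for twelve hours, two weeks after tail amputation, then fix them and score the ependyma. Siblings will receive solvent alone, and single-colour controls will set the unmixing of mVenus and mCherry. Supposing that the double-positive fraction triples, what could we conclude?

Best answer: Most people would ask about bleed-through, but your single-colour controls cover that. I would question letting one signature stand for one state. A signature records only a few properties, so anything sharing them is counted under the same name. Microbiologists meet this when mice already carry staphylococci that match an introduced strain at all seven genes used for routine typing. Failed colonisation can then pass for success.

Your resident bacteria would be cells approaching division. If the inhibitor held them there, you could overcount G1/S and blame the wrong checkpoint.

Axolotl FUCCI can show both colours at G1/S and again at G2/M, through mitosis, possibly because the Cdt1 probe stops being degraded once replication ends. Other labs report mixed results, so check in your tissue. From colour alone, you can conclude only that "G1/S or G2/M" cells increased.

To separate them, supply EdU for long enough to span G2 plus mitosis, about nine hours in spinal cord. Since your drug might stall cells, begin about ten hours before adding it and continue until fixation. Confirm that mitoses are labelled and mVenus-only nuclei essentially aren't. Then score unlabelled double-positives as G1/S, since they haven't detectably begun replicating, and labelled ones as G2/M. Only a rise in the unlabelled group would support your arrest.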